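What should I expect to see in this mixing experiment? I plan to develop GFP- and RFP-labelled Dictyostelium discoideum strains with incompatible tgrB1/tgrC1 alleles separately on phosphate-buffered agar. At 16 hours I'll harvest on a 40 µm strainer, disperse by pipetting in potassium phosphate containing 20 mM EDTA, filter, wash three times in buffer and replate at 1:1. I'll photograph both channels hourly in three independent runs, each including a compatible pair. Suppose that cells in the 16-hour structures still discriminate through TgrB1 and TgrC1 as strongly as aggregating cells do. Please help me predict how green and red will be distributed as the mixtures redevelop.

Cells dispersed at 16 hours and returned to non-nutrient agar retain much of their developmental state and usually reaggregate within a few hours. Both strains respond to the same cAMP signal, so they should enter common aggregates. Their arrangement then depends on contact, since matching TgrB1 and TgrC1 support adhesion and coordinated movement.

One concern is that dissociation could disable recognition and make incompatible cells mix. That would require most Tgr function to be lost throughout reaggregation. EDTA disrupts calcium-dependent adhesion, but Tgr-mediated adhesion is EDTA-resistant, and chelation does not strip these transmembrane proteins from cells. Pipetting pulls contacts apart without digesting the surface, the three washes remove the EDTA, and the cells can make new protein. A short recovery lag is much likelier than lasting loss of discrimination.

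A second concern is that prestalk and prespore cells, already differentiated at 16 hours, will sort by cell type. This could mimic strain segregation only if the two colours differed substantially in cell-type composition. Each strain contributes both types at the same age, so the effect should be small, and the compatible pair would reveal a bias due to labels or handling.

Given the assumed strength of recognition, the incompatible mixture should segregate. Green and red should start evenly interspersed, then resolve over roughly the first few hours into predominantly single-colour clusters and patches as streams and mounds reform. Separation will probably be partial, with both colours often occupying different regions of one mound. Later slugs may be patchy or enriched for one colour, so the early hourly images should give the clearest comparison. The compatible pair should remain finely intermingled throughout redevelopment.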